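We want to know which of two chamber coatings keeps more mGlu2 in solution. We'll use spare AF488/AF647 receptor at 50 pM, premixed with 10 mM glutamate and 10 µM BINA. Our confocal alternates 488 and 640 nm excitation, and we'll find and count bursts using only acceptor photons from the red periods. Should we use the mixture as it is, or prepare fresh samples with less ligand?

With a compound in such excess over the labelled protein, I always ask whether its light could be confused with the label's. BINA does add background at 488 nm, probably fluorescence, and that can conceal bursts. For AF488 FRET measurements you would lower it to 1 µM, which still fully reorients the receptor with saturating glutamate.

To bias a result, though, those photons must enter the analysis. Your blue periods may well be noisy, but fluorescence dies away within nanoseconds, and both your search and your count use only the red periods. The blue-excited background therefore can't decide which coating wins. Use the mixture you have, and compare the red burst rates as planned.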